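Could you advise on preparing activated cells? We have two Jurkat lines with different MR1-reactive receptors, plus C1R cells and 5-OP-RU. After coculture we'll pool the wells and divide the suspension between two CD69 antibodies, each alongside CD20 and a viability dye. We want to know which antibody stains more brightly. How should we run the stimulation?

Stray C1R cells would be most people's concern, but your CD20 stain excludes them.

Two receptors and one endpoint do raise a question of timing, since a slow response can draw level with a fast one that has plateaued. That misleads when the early difference is what you want. Overnight CD69 can mask a tenfold gap between receptors, which is why they are compared at about 4 hours.

Your weaker line may well catch up, but both antibodies receive the same pooled cells, so this cannot favour either. Use the customary overnight coculture, with 100,000 Jurkat cells and 50,000 C1R cells per well and 1 nM ligand. Then pool, split evenly, stain, and compare brightness on live, CD20-negative cells.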